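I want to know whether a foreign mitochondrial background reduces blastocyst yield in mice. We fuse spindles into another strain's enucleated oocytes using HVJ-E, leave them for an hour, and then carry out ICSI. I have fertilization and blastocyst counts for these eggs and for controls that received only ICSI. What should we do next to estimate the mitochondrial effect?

Resting eggs before ICSI is customary, but aspiration and HVJ-E fusion can restart meiosis without sperm, causing losses you might blame on mitochondria. Instead, inject intact recipients, immediately give them 5–10 minutes in about 2.5 µM cytochalasin B, swap spindles, fuse promptly, and wash thoroughly. Normal fertilization can then stay near ICSI-only levels. Evidence across labs is mixed, so first compare both orders on age-matched eggs within sessions. Then use the better order to compare blastocyst yields from between-strain and same-strain transfers.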